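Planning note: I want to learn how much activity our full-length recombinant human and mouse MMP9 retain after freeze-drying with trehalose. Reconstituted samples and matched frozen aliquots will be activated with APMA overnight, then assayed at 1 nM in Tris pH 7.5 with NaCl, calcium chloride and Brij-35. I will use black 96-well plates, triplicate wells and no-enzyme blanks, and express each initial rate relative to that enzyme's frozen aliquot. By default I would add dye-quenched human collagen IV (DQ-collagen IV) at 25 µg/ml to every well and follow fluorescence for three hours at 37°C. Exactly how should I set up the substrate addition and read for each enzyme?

I need a rate that tracks the amount of active enzyme and sits well above the blank for both proteins. Dividing by each enzyme's frozen aliquot cancels differences in specific activity and, largely, in APMA activation, provided the pairs are treated identically. The buffer supplies calcium, and Brij-35 limits adsorption at 1 nM. But normalization cannot rescue a denominator near zero.

That makes the substrate my concern. MMP9's reputation as a type IV collagenase rests largely on human enzyme and on collagen preparations that were extracted or partly unfolded. It cuts intact collagen IV much less readily than gelatin, so the signal depends on a limited set of accessible sites. I cannot assume that mouse MMP9 cuts those sites in human collagen equally well. I have a vague recollection that it performs poorly on this substrate, although I would not treat that as established. At 1 nM, a weak slope could leave me comparing two amounts of background drift.

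Nothing in my question requires collagen IV. Both enzymes are efficient gelatinases, and gelatin also engages their fibronectin-like binding domains, so it remains a meaningful test of freeze-drying damage. Its faster turnover could exhaust the linear phase early, which frequent reads will handle.

Collagen IV carries an avoidable risk of an unreadable mouse result, so I will use DQ-gelatin for both enzymes. I will prewarm 50 µl of 2 nM activated enzyme per well, then start with 50 µl of 50 µg/ml DQ-gelatin in assay buffer by multichannel pipette, giving 1 nM and 25 µg/ml. Paired samples will share a plate, with blanks containing matching APMA. I will read immediately at about 495 nm excitation and 520 nm emission, every minute at 37°C for up to three hours, and calculate each ratio from blank-subtracted slopes over the early linear portion only.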